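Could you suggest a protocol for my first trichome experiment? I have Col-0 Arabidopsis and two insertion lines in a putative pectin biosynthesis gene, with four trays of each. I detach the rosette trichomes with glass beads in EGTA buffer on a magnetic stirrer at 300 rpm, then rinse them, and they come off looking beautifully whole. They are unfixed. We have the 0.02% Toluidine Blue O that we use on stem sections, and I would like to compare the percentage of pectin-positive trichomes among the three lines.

The usual approach is to stain for a few minutes, as you do for sections, but that would leave most of your stirred trichomes clear or faint even if they contain pectin. Vortexed trichomes colour within 5 minutes, probably because injury admits the dye. Yours will need about an hour.

Keep the stirring speed and duration identical for all twelve trays. Combine 20 µL of rinsed suspension with 20 µL of your dye, close the tube, and leave it for 60 minutes in the dark at room temperature.

An hour is a starting point with only qualitative support, so first examine each line at 5, 30, 60 and 120 minutes. Settle on one time at which all three have stopped gaining stained cells. A vortexed sample will confirm that the dye works.

Mount in water and classify whole trichomes under brightfield as pink-purple, blue-green, mixed or faint/unstained. Pink-purple indicates acidic pectin. Keep the pale cells in your denominator, and if there are many, stain longer before you attribute them to the insertions.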